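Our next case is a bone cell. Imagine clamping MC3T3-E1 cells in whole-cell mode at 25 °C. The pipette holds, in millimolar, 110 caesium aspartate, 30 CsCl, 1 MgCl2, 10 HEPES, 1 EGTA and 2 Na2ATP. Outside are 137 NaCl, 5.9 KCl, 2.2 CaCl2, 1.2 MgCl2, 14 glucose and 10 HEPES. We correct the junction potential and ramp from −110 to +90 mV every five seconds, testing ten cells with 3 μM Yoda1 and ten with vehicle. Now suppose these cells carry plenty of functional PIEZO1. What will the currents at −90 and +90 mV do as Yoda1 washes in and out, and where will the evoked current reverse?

Let's put the permeant ions on the board. We have about 140 mM caesium inside and 143 mM sodium plus potassium outside, with a little calcium and magnesium. PIEZO1 discriminates weakly among the monovalent cations, so its current should reverse near zero. Internal caesium suppresses potassium currents but passes through PIEZO1, allowing outward current.

Could chloride carry the response instead? Calcium entry might open chloride channels, since 1 mM EGTA will not abolish local calcium rises. With 32 mM chloride inside and about 150 mM outside, however, we calculate a chloride equilibrium potential near −40 mV. To drag reversal halfway there, the evoked chloride conductance would have to equal the PIEZO1 conductance. Nothing here suggests that in cells rich in PIEZO1, and our junction-corrected ramps would reveal it.

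We might also wonder whether we need to push on the cell, given how quickly PIEZO1 inactivates. Yoda1 lowers the tension needed for opening and slows inactivation, so a fraction of the channels will open at resting tension. With plenty of channels, each carrying roughly 2 to 3 pA at −90 mV, even a small open fraction gives a measurable current.

As Yoda1 washes in, we therefore expect growing inward current at −90 mV and growing outward current at +90 mV, developing over several ramps to perhaps a minute. Their sizes should be broadly comparable, with the outward current possibly larger because inactivation is weaker at positive voltages. Both may sag during prolonged exposure, and both should return toward baseline over roughly tens of seconds to minutes of washout, while vehicle does little. Subtracting the baseline ramp from the Yoda1 ramp should give a nonselective cation current reversing within about 10 mV of zero.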